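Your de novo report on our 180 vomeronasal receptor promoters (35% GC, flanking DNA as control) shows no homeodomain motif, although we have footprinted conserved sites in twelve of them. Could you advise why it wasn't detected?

Most likely the flanking control hid the motif. Homeodomain cores are short and AT-rich, so against an AT-rich background they look unsurprising, and modest enrichment is lost. The negative result doesn't count against your footprints.

- Check first whether the twelve sites fall within the analysed windows and survived masking. If not, correct the start sites or masking.
- Rerun with a background from all the species' promoters, and pool candidates from both runs, since either can miss motifs. New hits may just reflect composition, so test them against dinucleotide-preserving shuffles and for conservation.
- Build a matrix from the footprints, including adjacent bases, and test the other 168 promoters with SEA against GC-matched unrelated promoters. Exclude close paralogues of the twelve, which would inflate the result.
- Use CentriMo to test for a preferred distance from the start site, which can show up without overall enrichment.

If all these are negative, the sites may belong to one subfamily, so analyse subfamilies separately and prioritise conserved positions.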